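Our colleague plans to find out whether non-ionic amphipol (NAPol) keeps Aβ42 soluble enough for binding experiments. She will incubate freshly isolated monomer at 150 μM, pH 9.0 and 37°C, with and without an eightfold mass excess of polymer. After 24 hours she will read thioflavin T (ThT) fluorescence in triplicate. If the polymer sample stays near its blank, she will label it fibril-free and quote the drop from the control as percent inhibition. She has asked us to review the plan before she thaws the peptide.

She should examine both samples by negative-stain electron microscopy before labelling either one fibril-free. Under her conditions, monomer mixed with NAPol gives only a slight ThT rise, yet forms fibrils that look as plentiful as those without polymer. Her plan would send a fibril-containing sample into the binding experiments as soluble peptide.

The incubation can stay as written, since 24 hours lets the control form fibrils. She should then dilute each sample to 15 μM, adsorb 5 μL on a glow-discharged carbon grid for one minute, and stain with 0.75% uranyl formate for one minute. She should compare several fields from each sample. Small spheres would not prove that oligomers are present, because empty NAPol particles are about the same size.

Percent inhibition needs a separate measurement. The polymer might coat fibrils and keep the dye off, but that explanation is untested. It might also really lower fibril mass, since a minority of the peptide can crowd a grid.

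Pelleting is worth trying, although it has not been validated for this mixture. She should first confirm that, with NAPol present, preformed fibrils pellet and fresh monomer does not. Once the polymer-free control plateaus, she should read both samples against matched blanks, centrifuge them, and measure total and supernatant peptide by HPLC. Total minus supernatant gives the pelleted amount.

If polymer lowers fluorescence clearly more than it lowers pelleted peptide, she should quantify without dye. If the two fall in proportion, she can report reduced aggregation. If neither falls, she can keep using ThT. This comparison tests whether the dye under-reports aggregation, but does not reveal why.

We recommend going ahead with grids added, rejecting any fibril-containing sample as a soluble stock, and leaving out percent inhibition until she has measured aggregated peptide without dye.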